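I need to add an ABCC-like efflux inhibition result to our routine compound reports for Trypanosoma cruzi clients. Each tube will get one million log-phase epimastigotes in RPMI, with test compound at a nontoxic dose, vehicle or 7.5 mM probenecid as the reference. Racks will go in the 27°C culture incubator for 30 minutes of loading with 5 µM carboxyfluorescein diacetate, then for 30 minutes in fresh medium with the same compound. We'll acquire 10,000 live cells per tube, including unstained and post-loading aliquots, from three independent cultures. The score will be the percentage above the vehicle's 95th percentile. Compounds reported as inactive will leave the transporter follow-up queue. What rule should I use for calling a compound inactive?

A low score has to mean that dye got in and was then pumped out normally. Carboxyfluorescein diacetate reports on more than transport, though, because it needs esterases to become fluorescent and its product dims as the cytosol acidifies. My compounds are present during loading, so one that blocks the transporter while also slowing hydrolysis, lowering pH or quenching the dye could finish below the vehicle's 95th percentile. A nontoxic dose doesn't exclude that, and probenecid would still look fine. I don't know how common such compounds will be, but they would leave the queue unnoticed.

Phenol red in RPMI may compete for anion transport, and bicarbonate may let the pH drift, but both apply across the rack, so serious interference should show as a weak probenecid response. Seeing a weak reference would not make the assay sensitive, however, so I should ask what limits export in the first place. Temperature is a candidate, since 27°C was picked for growth and this assay lasts only an hour. Whether warming helps is something only experiment could show, and the evidence so far is thin. Inhibitor responses in epimastigotes tend to be severalfold larger at 37°C, and at 27°C probenecid may hardly differ from vehicle. That may not hold for every strain, but a few vehicle and probenecid tubes at each temperature will show whether it holds for mine.

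Once that is confirmed, I'll run both loading and efflux at 37°C, keeping 27°C only as a descriptive comparison. Each treatment will need preserved viability at the warmer temperature and a post-loading signal close to vehicle. I'll then call it inactive at the tested dose if its score falls within replicate vehicle variation in all three cultures, with probenecid well above that range. Everything else stays in the queue.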